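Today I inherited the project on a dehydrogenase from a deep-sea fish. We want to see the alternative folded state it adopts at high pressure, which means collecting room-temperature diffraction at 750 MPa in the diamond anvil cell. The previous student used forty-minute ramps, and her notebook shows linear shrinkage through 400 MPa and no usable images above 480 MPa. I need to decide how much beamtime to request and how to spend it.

Diffraction requires molecules to match their neighbors, and a lattice may need hours to change conformation in unison. Another quick ramp would probably scramble it, leaving little to equilibrate at 750 MPa. I will therefore request two consecutive days and rest a fresh crystal near 320 MPa, well short of the trouble, for the intervening 12–16 hours. Only then will I reread the pressure, climb, and collect at stable cell dimensions. Choosing two-thirds of the threshold is a guess borrowed from Ras, so I will bring spares to test other holding pressures.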